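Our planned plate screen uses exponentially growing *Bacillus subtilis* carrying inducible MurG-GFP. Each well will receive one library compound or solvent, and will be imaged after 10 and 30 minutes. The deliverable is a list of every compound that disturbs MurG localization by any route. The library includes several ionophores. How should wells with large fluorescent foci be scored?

1. Count large foci as a hit whenever they depart from the solvent pattern, because disturbed localization is what you are screening for.
2. Keep ionophore hits. Foci mislead when taken as proof of wall inhibition, since valinomycin produces them just as vancomycin does. This list accepts any route, so both would belong on it.
3. Compare wells with controls of the same age, so that changes during growth are not scored as drug effects.
4. Run the screen as designed, and report the hits as compounds that alter MurG localization.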